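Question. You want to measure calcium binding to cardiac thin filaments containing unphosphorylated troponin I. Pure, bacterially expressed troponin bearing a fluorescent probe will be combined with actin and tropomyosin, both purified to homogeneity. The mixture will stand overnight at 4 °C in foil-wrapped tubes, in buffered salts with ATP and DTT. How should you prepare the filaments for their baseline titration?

Model answer. Bleaching of the probe is the usual concern, but the foil excludes light. More interesting is the lengthy wait beside a potential reactant, since mixtures can go on forming products in the cold. When troponin is exchanged overnight into freshly skinned muscle with ATP, troponin I can end up substantially phosphorylated, probably by kinases remaining in the tissue, and needs phosphatase treatment just before measurement.

That reaction requires an enzyme as well as ATP and time. These filaments are assembled from purified proteins, none of which is a kinase, and they contain no native troponin to contribute phosphate. The troponin I will remain as supplied.

Prepare them in the ordinary way, with no phosphatase step. Pellet the filaments to remove unbound troponin, resuspend them gently in titration buffer, and record fluorescence as calcium is raised.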